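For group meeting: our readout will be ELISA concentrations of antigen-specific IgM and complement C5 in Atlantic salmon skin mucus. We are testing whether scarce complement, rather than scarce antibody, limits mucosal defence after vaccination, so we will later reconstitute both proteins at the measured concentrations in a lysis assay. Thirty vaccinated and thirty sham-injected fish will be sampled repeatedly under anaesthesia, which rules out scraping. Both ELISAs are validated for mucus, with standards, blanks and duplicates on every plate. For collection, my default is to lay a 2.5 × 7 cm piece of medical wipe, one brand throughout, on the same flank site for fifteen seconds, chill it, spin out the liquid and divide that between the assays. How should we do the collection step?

Your reconstitution depends on the concentrations in the tube matching those on the skin, so what matters is whatever could change them on the way. A fixed site, time and brand should keep collection consistent, and chilling limits proteolysis. Repeated sampling may disturb the mucus, though the sham fish share that handling. Surface water could dilute the sample, but it would dilute both proteins equally, leaving their ratio intact.

The wipe need not treat them equally. If complement really is scarce, you will find little C5 relative to IgM. You would find the same if C5 were plentiful but stuck to the fibres, and preferential loss of IgM could hide a real complement shortage. A small volume of dilute protein meets a large surface here, so substantial loss is plausible, and spinning out the liquid need not release bound protein.

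Your controls would not reveal this. The ELISA validation and standards cover what reaches the plate, and using one brand would simply make any bias reproducible. The lysis assay would then inherit that bias and could appear to confirm a shortage created during collection.

I would therefore check recovery before sampling the sixty fish. Pool mucus collected without an absorbent from a few spare or terminal fish, including vaccinated ones so that specific IgM is measurable, and add C5 if needed to reach the low end of the assay range. Assay some directly, and put matched aliquots through your wipe and a low-binding synthetic swab, using realistic volumes and the same chilling and spin. Do this at low and high concentrations, because binding can saturate. Then collect as you planned with the material that gives high, similar recovery of both proteins, keeping your wipe only if it passes.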